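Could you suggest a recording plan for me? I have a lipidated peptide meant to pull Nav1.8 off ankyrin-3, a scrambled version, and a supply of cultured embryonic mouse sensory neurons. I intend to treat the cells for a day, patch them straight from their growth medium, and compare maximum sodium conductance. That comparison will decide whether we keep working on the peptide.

Add a cAMP step before you patch. In these neurons, breaking that anchor causes no detectable conductance loss at rest but about a one-third loss after stimulation, so your plan could throw out a working peptide.

Give 30 µM peptide for 24 hours, then 250 µM 8-Br-cAMP for 30 minutes at 37°C immediately before recording. Measure maximum conductance by whole-cell voltage clamp in 500 nM tetrodotoxin. Stimulate the scrambled controls identically, record them that same day, and let the difference between those two groups decide the peptide's future.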